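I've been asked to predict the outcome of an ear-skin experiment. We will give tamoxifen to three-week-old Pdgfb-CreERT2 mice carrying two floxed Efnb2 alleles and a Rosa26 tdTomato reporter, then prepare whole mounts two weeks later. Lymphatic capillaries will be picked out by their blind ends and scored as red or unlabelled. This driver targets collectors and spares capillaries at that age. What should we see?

I notice that we are injuring one part of a connected system and looking at another. A structure that relies on its neighbour for an outlet can suffer with its own genes intact. These capillaries empty into the very collectors we are damaging, so their button junctions may well be disorganized by harvest, probably through poor drainage.

Could that change my answer? It could if we were scoring junctions, or treating these vessels as healthy. But our score records only whether Cre has removed a stop cassette. A disordered junction cannot excise DNA, and blind ends identify a capillary whatever its buttons look like.

I'll predict red collectors and essentially unlabelled lymphatic capillaries, and we can count them as planned.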